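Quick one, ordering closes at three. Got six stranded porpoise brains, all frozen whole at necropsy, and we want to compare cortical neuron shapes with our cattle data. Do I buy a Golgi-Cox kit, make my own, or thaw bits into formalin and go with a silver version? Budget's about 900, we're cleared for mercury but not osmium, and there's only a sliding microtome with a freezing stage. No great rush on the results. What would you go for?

I'd thaw pieces into formalin and use Golgi-Kopsch, a silver method that needs no osmium, with a small homemade Golgi-Cox pilot on ice alongside. Stranded, frozen brains will have some autolysis and ice damage. Formalin stabilises them as they thaw, whereas Golgi-Cox fixes slowly, so thawed tissue can keep digesting itself at room temperature.

Today, order 100 g of potassium dichromate, 25 g of silver nitrate, 10% neutral buffered formalin, sucrose, coated slides and mountant, plus ethanol, xylene and cresyl violet if you lack them. For the pilot, add small packs of mercuric chloride, potassium chromate, ammonia and thiosulfate. That should fit within 900. A kit mainly buys convenience, and would take much of your budget.

1. Cut cortical slabs about 5 mm thick without thawing the brain, and fix in cold formalin for about two weeks.
2. Check a Nissl section from each animal, and start with the best preserved.
3. Trim to 3 mm and place in 3% dichromate in the dark, trying 3, 5 and 7 days.
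4. Rinse briefly in a little 0.75% silver nitrate, then leave in a fresh bath for two days in the dark. Wrapping blocks in filter paper reduces surface crystals. If few cells fill, repeat both baths.
5. Sink in 30% sucrose and cut at 100 to 150 µm on your freezing stage, perpendicular to the pia. Dehydrate, mount and image promptly.

For the pilot, mix 5% dichromate, 5% mercuric chloride, 5% chromate and water at 5:5:4:10, and chill it. Keep unfixed, barely thawed 3 mm slabs in it for about 30 days, in ice water in the dark, changing the solution after a day and then weekly. Cold preserves neurons and spines in frozen human brain, but may leave distal dendrites unfilled, and the benefit in porpoise is uncertain. Compare cell yield and dendritic reach with the silver blocks from the same animal before choosing. Favour Cox if it works and your cattle data came from it, since the methods can sample and fill cells differently.

Either way, freeze some abattoir cattle cortex and process it identically. It gives you practice material and shows how much of any species difference comes from handling. Expect branching to survive better than spines, and some animals to yield nothing.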